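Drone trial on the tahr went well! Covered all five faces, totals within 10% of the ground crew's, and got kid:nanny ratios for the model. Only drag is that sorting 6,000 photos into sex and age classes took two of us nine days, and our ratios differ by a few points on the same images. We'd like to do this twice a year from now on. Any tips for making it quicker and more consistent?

The biggest saving is to classify each group once, from its best frames.

1. Cluster photos by time and GPS position. Next flight, take a short, oblique zoom burst of each group.

2. Screen out empty frames with a detector such as MegaDetector, first checking its misses against your labeled photos, since aerial views may need retraining.

3. Use only kid, nanny-like (nannies plus all yearlings, which are easily confused), bull and unknown unless the model needs more. Build a photo key from your disagreements, especially young bulls versus nannies. In a female-only model, apply half the pooled ratio to adults plus twice the yearling females. Doubling restores the yearling males, assuming you encounter both sexes equally.

4. Calibrate together on 50 groups, then split the rest, both scoring 10 to 15% blind.

A few points between observers is normal and probably smaller than your sampling error. Fly on similar dates each year, because kids get harder to distinguish as they grow.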